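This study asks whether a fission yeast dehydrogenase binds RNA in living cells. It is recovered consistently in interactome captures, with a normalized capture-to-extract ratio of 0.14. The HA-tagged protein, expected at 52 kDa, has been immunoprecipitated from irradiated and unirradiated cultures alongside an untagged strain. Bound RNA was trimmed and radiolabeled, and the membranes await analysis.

We will match every radioactive band to long HA exposures of the same membrane, because scoring only 52 kDa would miss binding by a rare form migrating elsewhere. Each species will be scored as background-subtracted radioactivity over its own unsaturated HA signal.

Reporting a subpopulation will require UV-dependent, tag-dependent label and exclusion of cleavage after lysis, which presence without UV cannot provide. We will therefore test whether candidates, especially faster ones, accumulate in incubated lysate or diminish with protease inhibitors. An unlabeled main band will remain inconclusive, since labeling efficiency can differ.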